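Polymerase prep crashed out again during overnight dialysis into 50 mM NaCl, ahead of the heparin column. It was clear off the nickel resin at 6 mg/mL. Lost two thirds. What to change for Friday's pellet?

Skip the dialysis. Low salt is the likeliest culprit, especially overnight at 6 mg/mL, and most polymerases bind heparin well above 50 mM NaCl.

1. Lyse and run the nickel column in 500 mM NaCl with 10% glycerol. Include a 1 M NaCl wash to remove DNA, then elute in 300 mM NaCl.
2. Add 1 mM EDTA to the eluate, followed by 1 mM DTT, to counter leached nickel and oxidation. Keep the pH at least one unit from the pI.
3. Dilute small samples to 200, 150 and 100 mM NaCl. After 30 minutes on ice, spin and measure the soluble protein.
4. Dilute the bulk to the lowest safe level, probably 150 mM, by stirring in cold, salt-free buffer containing glycerol. Work in portions, load immediately and save the flow-through.
5. Elute the same day with a gradient to 1 M NaCl.

If it precipitates even at 200 mM, try heparin at 250 mM, or use gel filtration in 500 mM. If undiluted eluate also clouds overnight, suspect imidazole or protein concentration, and desalt promptly into high salt at 1 to 2 mg/mL.

You can test heparin binding before Friday with a little of the surviving third, adjusted to 150 mM NaCl.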